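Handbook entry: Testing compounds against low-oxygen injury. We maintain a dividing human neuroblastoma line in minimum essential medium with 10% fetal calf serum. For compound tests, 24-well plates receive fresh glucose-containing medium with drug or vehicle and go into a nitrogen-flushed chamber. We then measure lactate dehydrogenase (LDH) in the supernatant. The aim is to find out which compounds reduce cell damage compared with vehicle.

Keep full serum in the exposure medium. Leaving it out lowers background LDH and drug binding, but can also abolish most of the injury. Serum drives protein synthesis, a major ATP expense, and resting cells can apparently get by on glycolysis.

1. Prepare complete medium with 10% serum and the usual supplements. Do not starve the cells beforehand or assume that reduced serum will do, because either may lower energy demand.
2. Equilibrate the medium under 95% N₂/5% CO₂ for about 15 hours to remove dissolved oxygen.
3. Immediately before hypoxia, replace the old medium with 500 µL per well, including compound or vehicle, so that treatment and deprivation start together.
4. Before screening, compare hypoxia and normoxia, each with and without serum, at 24, 48 and 72 hours. The serum effect is known from one line, results vary between labs, and cutting serum increases hypoxic death in some non-neuronal tumour lines. Choose clear but incomplete injury above the matched normoxic control. High glucose or dense cultures may delay it.
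5. Calculate percent release as 100 × (sample − blank)/(maximum − blank). A cell-free blank of the same medium accounts for serum LDH. Obtain the maximum from Triton-lysed wells for each condition, because growth differs.
6. Include 5 µg/mL cycloheximide as the positive control, since blocking translation should spare ATP and protect.
7. Confirm energy failure by measuring ATP per unit protein at about 12 hours. Caspase-3 is a poor guide because it can stay inactive.
8. Measure protein synthesis for each protective compound, since it may work by reducing demand.

If vehicle wells show little damage, check serum and growth state as well as the chamber seals.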